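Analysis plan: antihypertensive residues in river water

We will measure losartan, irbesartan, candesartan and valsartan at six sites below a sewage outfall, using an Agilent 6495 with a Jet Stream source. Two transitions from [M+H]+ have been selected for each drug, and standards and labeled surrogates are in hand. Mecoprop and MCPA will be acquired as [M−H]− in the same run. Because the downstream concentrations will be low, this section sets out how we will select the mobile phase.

The usual choice for protonated analytes is 0.1% formic acid, but here it could forfeit about 90% of the attainable sartan signal. On a Jet Stream source, 1 mM ammonium fluoride can raise the [M+H]+ response of most sartans about tenfold. The herbicides should change by only 20–40%, so the sartans will decide the additive.

We will start with fluoride and check both polarities. We will then make replicate 2 µL injections of a 5 ng/mL standard with each additive, a level chosen to stay linear after a tenfold gain. The system will be flushed thoroughly between additives, and acquisition windows will be widened because retention shifts with pH.

Each compound's gain will be its mean area with fluoride divided by its mean area with formic acid. The tenfold expectation rests on limited evidence and may not hold for all four drugs, so our measured gains will govern. We will adopt fluoride if it also lowers the concentration at which the sartans' weaker transitions reach a signal-to-noise ratio of 10. Matrix effects will be checked separately in river extracts.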